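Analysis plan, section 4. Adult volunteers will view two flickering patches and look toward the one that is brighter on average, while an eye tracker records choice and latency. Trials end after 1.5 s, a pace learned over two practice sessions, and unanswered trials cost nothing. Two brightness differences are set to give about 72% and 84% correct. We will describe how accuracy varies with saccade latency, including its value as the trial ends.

Estimate accuracy at 1.5 s itself, since the slowest bin includes earlier, better choices. For each participant and condition, fit logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0), where RT is latency, b1 ≥ 0 and a is grid-searched to minimize squared error. Report the endpoint's group confidence interval.

Even without penalties, people accept weaker evidence as time expires. We therefore expect rare omissions and both conditions sliding to roughly 50%, with no plateau. Because findings differ between laboratories, we will count omissions and check whether simulated fixed-threshold data falsely reach chance under this regression.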